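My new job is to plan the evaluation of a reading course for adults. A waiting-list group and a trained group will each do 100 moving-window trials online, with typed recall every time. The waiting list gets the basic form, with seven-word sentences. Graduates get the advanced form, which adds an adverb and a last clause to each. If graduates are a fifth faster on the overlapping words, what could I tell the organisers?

Scoring only the overlap feels fair. But those words sit inside tests of different sizes, and common items are only a common yardstick if their surroundings leave behaviour alone. Someone facing a visibly longer stretch may take every step of it differently.

My graduates would face the longer row of dashes. My instinct says that this handicaps them, making any gain conservative. What is known about the task says otherwise: the advanced form favours speed, and I could end up endorsing a useless course.

Simply extending sentences can take around 25% off the time spent on the original words, even while recall gets worse. The mask may be why, but that hasn't been tested, and the figure is rough. Still, a fifth is well within its reach, so I couldn't report a training benefit.

I'll ask for both groups to take the advanced form, with identical questions and trial counts. If the organisers need both forms, I'll allocate them randomly within each group and compare trained with untrained readers on the same form.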